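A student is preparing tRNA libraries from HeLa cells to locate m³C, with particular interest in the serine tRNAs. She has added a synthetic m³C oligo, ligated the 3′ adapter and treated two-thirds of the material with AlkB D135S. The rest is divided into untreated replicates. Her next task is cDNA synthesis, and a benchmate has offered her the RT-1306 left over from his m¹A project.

**Which enzyme should she try first, and how?**

She should use ProtoScript II with its supplied buffer, 1 mM dNTPs and 10 mM DTT. One hour at 42 °C is followed, for tRNA, by 16 hours at 35 °C, although that extension's benefit is unproven.

**Why is the borrowed enzyme not automatically better?**

RT-1306 was evolved for m¹A, and handling one methylated base need not predict handling another. Low general fidelity is no guarantee either. At m³C, ProtoScript II tends to stop less than HIV-1 RT and mutate slightly more than either HIV enzyme, despite its M-MuLV ancestry. Support for that order is narrow, and other sequences or more magnesium could alter it. She can check on her oligo by dividing mutated read-through reads by all reads reaching the site, stops included.

**What would a convincing site look like?**

It would show mainly C-to-T changes in each untreated replicate, as expected at serine tRNA position 32. Reasonable starting requirements are at least 20 reads, at least 20% non-C calls and a drop of half or more after AlkB. New positions need independent confirmation.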